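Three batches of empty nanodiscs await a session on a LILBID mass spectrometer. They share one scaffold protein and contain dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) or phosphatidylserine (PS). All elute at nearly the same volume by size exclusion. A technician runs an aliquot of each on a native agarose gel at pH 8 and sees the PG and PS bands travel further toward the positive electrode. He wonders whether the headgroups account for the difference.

The ordinary reading is correct, and headgroup charge explains the faster bands. These three lipids behave alike when the quantity measured is the number still attached to a scaffold after laser disruption. A native gel, however, moves whole discs through buffer with their bilayers in place. Each PG or PS molecule contributes about one negative charge, whereas PC has no net charge, so anionic discs of similar size migrate faster. The technician should measure each band's distance from its well, check that each lane holds one band, and record the shift as expected.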